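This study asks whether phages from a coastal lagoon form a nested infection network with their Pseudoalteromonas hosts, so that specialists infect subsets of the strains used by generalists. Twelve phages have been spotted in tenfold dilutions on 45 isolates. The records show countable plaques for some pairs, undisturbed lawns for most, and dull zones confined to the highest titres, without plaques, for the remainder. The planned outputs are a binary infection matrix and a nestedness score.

Zone-only cells of the matrix will initially be coded as undetermined. Coding them as zero would erase links where phage replicates without forming plaques, making generalists resemble specialists. Coding them as one would add links caused by non-productive effects such as abortive infection. Either choice could distort nestedness.

Before computing the score, we will test every such pair in marine broth. Exponential-phase cultures will receive about 0.1 phage per cell and be shaken for 24 hours at their routine growth temperature. Starting and final samples will be cleared of cells and titrated on the propagation strain. Controls will comprise phage without cells, phage with its propagation strain, and uninfected isolate.

A link will be added when log10(final titre / starting titre) shows a rise exceeding titration error and any cell-free change in two independent experiments run in duplicate. Borderline pairs will be repeated. Pairs without a rise will be coded zero, meaning that no amplification was detected under these conditions.

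Nestedness will be calculated from plaque-confirmed and broth-confirmed links together, with the supporting assay listed for each. We will state that zeros for undisturbed lawns rest on plates alone.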